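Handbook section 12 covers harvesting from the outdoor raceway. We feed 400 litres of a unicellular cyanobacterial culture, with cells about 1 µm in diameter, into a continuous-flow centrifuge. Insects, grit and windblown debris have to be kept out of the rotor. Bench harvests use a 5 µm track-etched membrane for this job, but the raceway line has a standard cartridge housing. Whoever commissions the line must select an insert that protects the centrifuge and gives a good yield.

1. Fit a 35 µm pleated polypropylene insert first. Although 20 µm sounds generous, cells lodge among the fibres, and a third to a half of the harvest may be lost. Pleating alone does little to prevent this.
2. Run replicate portions of one diluted culture through the whole line at normal speed, using the insert for some and the bench membrane for others. The centrifuge loses cells too, so you need a reference.
3. Count feed and resuspended harvest by flow cytometry. Multiply each concentration by its volume, then divide harvested cells by feed cells. Concentrations alone mislead because the volume shrinks.
4. Divide the insert's yield by the membrane's. A value close to one means that the insert costs little extra. A clear shortfall calls for a coarser grade.
5. Check a full raceway batch before stocking up. Accumulating debris can alter retention, and support for 35 µm is limited to a narrow range of cells and products.
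6. Inspect the harvest, since coarse inserts admit other organisms. Flow-sort any portion that must be pure.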